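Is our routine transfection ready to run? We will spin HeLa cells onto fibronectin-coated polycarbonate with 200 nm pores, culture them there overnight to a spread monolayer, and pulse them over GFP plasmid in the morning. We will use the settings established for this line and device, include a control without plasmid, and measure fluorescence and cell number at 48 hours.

Whenever cells are centrifuged onto pores, I ask whether the spin is being trusted to create the seal. Cells that have had no time to adhere probably leave gaps that undermine delivery. INS-1 cells pulsed within minutes of spinning, for example, take up little plasmid even on fibronectin, and do far better on a thin alumina coating.

That difficulty depends on the pulse arriving before the cells have attached. Yours stay on the membrane overnight and are spread by morning, so the centrifuge merely seeds them. Fibronectin has been used successfully in just these conditions, with cells cultured on the pores for hours.

The plan is ready. Keep the fibronectin, pulse in the morning at your established settings, and take your readings at 48 hours.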